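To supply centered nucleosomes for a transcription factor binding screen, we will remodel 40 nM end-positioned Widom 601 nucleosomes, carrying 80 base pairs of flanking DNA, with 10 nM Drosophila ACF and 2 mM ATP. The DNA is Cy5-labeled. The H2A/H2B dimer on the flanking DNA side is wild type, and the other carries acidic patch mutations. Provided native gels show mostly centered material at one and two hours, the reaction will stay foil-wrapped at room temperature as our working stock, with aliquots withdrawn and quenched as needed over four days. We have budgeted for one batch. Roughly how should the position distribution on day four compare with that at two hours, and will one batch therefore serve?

Why does ACF normally leave nucleosomes centered? It keeps moving them in both directions, faster toward the longer flank, and the rates balance when the flanks match. That requires two equally good faces on the nucleosome. Mine has only one intact acidic patch, and efficient sliding depends on the patch on the side where DNA enters.

With the wild-type dimer facing the 80 base pair flank, movement toward the center should work well. The return movement relies on the mutant face and should be much slower. Forward sliding slows as the remaining flank shortens, so nucleosomes could linger near the middle even though the rates really balance somewhere beyond it.

Do matching gels at one and two hours exclude that? They argue against rapid overshoot, and ACF may partly tolerate the mutation. But native mobility is least sensitive to position near the center, and four days is 48 times longer than two hours. A creep too small to see in one hour could move much of the population.

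I wonder whether the reaction would simply stop first. Assuming about a hundred ATP per enzyme per minute, 10 nM ACF would need more than a day to consume 2 mM. The enzyme might die sooner, but I cannot rely on that, and neither event would undo earlier drift. Foil takes care of Cy5 bleaching. Once remodeling is stopped, spontaneous sliding and dimer exchange should be slow in the cold at low salt, so keeping the reaction running gains me nothing.

I expect a live stock to be less centered by day four, shifted toward the far DNA end. That is a substantial risk, though I am surer of its direction than its size. Quench the whole batch at two hours, using the planned aliquot quench, and store it at 4 °C. Handled that way, one batch should very likely serve.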